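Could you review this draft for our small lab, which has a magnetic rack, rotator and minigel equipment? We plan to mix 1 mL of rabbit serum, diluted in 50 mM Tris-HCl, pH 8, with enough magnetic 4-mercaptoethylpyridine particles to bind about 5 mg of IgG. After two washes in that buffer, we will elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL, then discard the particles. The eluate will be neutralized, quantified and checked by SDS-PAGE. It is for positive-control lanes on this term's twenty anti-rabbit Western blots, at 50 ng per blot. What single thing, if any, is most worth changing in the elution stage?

Twenty blots at 50 ng each require 1 µg of IgG. A millilitre of rabbit serum contains roughly 10 mg, and the particles can bind about 5 mg, so capacity exceeds the term's needs about five thousandfold.

My first concern is incomplete elution. The ligand's pyridine has a pKa near 4.8, so at pH 4 it is about 85% protonated and repels the positively charged IgG. A single ten-minute step could leave a fair fraction behind, and discarding the particles makes that loss permanent. Yet even 1% recovery gives 50 µg, fifty times the requirement. A second elution or lower pH would only add to the surplus.

Could the pH drift enough to stop release altogether? Acetate at pH 4 is mostly in its acid form, about 42 mM here. Carrying over 5% wash buffer adds only around 1 mM Tris base. If I assume 0.1 to 0.5 mmol of ligand per gram, the particles at 20 mg/mL take up another 2 to 7 mM of protons. Together these raise the pH by a few tenths, which could reduce yield but hardly by thousandfold.

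Dilution also looks harmless. Guessing a capacity of 25 to 100 mg IgG per gram, I get an elution volume of 2.5 to 10 mL. Even 1% recovery in the largest volume gives 5 ng/µL, so 10 µL would supply a lane, and realistic recovery will require dilution before loading.

Ten minutes at pH 4 followed by neutralization is mild for IgG, and the protein will be denatured in SDS anyway, needing only to be recognized by the anti-rabbit antibody. Some albumin may come through, but even 50% purity would leave an easily detected band, and the planned gel will show it.

None of these losses poses a realistic risk to the positive controls. I would change nothing in the elution stage and run it as drafted.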